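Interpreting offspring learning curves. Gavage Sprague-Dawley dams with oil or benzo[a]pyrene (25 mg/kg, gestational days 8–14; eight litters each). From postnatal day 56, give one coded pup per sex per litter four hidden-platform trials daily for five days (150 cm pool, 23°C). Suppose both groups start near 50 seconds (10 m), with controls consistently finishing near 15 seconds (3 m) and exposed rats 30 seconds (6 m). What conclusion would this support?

Escape time depends on both the route taken and swimming speed, so I first wondered whether prenatal exposure had simply produced slower swimmers. Your distances settle that. Both groups start at 10 m in 50 seconds, controls finish at 3 m in 15 seconds, and exposed rats finish at 6 m in 30 seconds, all of which give 0.2 m/s. For slowness to explain the gap, exposed rats would have to cover the controls' 3 m at 0.1 m/s. Instead, they swim just as fast and twice as far. Fatigue or chilling is similarly unlikely, since four trials amount to only about two to three minutes a day at 23°C, and speed holds up.

Could the measurement be running out of range? If trials stop at 60 seconds, starting values near 50 could conceal a small initial difference. But the final values sit well below that ceiling and well above the roughly five seconds needed for a direct swim of about a metre, so neither limit would create the gap.

The remaining question is why their routes are longer. Poorer use of visual cues or persistent wall-hugging could contribute, and one lap of this pool, roughly 4.7 m, exceeds the 3 m difference. Normal speed and a 40% improvement argue against gross inability to do the task, and nothing here points to poor vision, but the curves alone don't identify the search strategy.

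With litter as the unit, eight per group, this would support the conclusion that prenatal benzo[a]pyrene at this dose impairs water-maze acquisition in young adult offspring, consistent with a spatial learning deficit and not explained by swimming speed. Exposed rats still learn, but shorten their paths by about 40%, against 70% in controls. To extend the claim specifically to spatial memory, inspect the tracks and add a probe trial followed by visible-platform trials.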